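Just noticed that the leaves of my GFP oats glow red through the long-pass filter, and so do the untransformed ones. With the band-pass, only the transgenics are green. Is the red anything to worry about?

No, the red is normal chlorophyll autofluorescence. Chlorophyll absorbs the blue light used to excite GFP and emits red light at around 680 nm and beyond. Your long-pass filter lets that through along with the green, whereas the band-pass admits only a window around GFP's emission, typically 500 to 550 nm. Red in both sets of plants, with green only in the transgenics, is exactly what you should see.

Carry on using the band-pass for scoring and photographing leaves, because the red can swamp a modest GFP signal or make it look yellow or orange. Set the exposure so that an untransformed leaf of the same age is nearly black, then keep those settings for the plants you want to compare. If your promoter is active in roots, young root tips are handy for spotting weak expressers, as they have almost no chlorophyll.

The long-pass is still useful for finding your way around a leaf and judging its health. Dead or wounded tissue loses its red and can glow yellowish green even through the band-pass, so score healthy areas away from cut edges and dry tips.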